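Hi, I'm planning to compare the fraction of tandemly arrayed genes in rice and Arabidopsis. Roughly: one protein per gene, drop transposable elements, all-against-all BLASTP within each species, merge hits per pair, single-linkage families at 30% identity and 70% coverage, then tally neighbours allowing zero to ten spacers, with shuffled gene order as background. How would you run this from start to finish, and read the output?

The straightforward reading is that the species with more tandem genes above its shuffled background is the more tandemly arrayed. Take each gene's longest protein, remove transposons identically, and run BLASTP at about E < 1e-5 with a generous hit limit. Merge hits without double-counting overlaps, require 70% coverage of both proteins, and cluster. For each spacer allowance, divide genes in arrays by all retained genes. Shuffle within chromosomes about 1,000 times, and plot observed and background-subtracted fractions.

Could the cutoffs pick the winner? You already sweep spacers, so any reversal there will be visible. Both species face the same similarity rule, and 30% identity is permissive enough that most tandem copies clear it comfortably. A much stricter threshold would select young duplicates, which is a different question.

So run it as planned. Expect roughly 10–20% in both, rising fastest over the first few spacers and then flattening. A consistent gap gives the ranking under your stated family definition, while close or crossing curves mean the fractions are broadly similar.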